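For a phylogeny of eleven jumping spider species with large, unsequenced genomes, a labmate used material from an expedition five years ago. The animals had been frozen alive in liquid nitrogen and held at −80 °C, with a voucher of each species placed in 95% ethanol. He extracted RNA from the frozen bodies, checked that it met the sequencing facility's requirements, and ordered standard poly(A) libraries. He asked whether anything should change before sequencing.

Nothing needs to change. Useful material gets overlooked when the only specimens have spent years in ethanol at room temperature and everyone assumes their RNA is gone. That is when whole-body TRIzol extraction and amplified cDNA deserve a pilot before anyone recollects. His spiders were frozen alive and stayed frozen, so ordinary RNA sequencing is appropriate and the vouchers can remain intact. He should sequence the libraries, assemble the transcripts, remove prey and microbial sequences, check BUSCO completeness, and build the tree from single-copy orthologs.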